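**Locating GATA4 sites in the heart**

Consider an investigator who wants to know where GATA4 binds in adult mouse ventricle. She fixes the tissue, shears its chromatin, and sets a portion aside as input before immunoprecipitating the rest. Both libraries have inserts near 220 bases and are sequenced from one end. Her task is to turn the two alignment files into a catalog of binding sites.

ChIP reads arise from bound fragments mixed with a large excess of nonspecifically recovered DNA. MACS2 estimates this background locally from the control or, lacking one, from the surrounding 10 kb of ChIP, with the genome-wide rate as a floor. A sparse or irregular input can therefore lower the bar for significance, sometimes multiplying the calls severalfold.

The input must consequently be tested. Peaks are called with and without it, using `--nomodel --extsize 220 -q 0.05` in both runs, because a mistaken automatic fragment length can itself inflate counts. After blacklist filtering, calls are divided into shared and run-specific classes. Each class is assessed separately for summit height over flanking ChIP coverage and for GATA motif enrichment over matched random regions. A repeat at `-q 0.01` exposes marginal calls.

An input that mostly adds flat, motif-poor regions is used only to strike obvious pileups from the no-control catalog. One that removes artifacts or reveals convincing sites is retained. Known targets should persist, and all counts are reported.

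The supporting evidence is slim and does not justify routinely omitting controls.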